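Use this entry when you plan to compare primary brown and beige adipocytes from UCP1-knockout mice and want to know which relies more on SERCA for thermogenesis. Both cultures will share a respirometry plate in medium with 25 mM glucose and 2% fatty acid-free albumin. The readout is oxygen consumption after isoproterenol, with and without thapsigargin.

1. Measure resting respiration before any drug goes in. Thapsigargin elevates it in the brown cells without reducing their stimulated peak, so the usual subtraction mimics inhibition. Whether beige cells share this behavior is an open question.
2. Inject 5 μM thapsigargin or vehicle, read for an hour, and inject 100 nM isoproterenol. This exposes any baseline shift in each culture.
3. Subtract the pre-drug and post-drug baselines separately from each peak, and report both. Unequal shifts could otherwise pass for unequal SERCA dependence.
4. Give spare wells FCCP, since an unchanged peak may be the respiratory ceiling.
5. Run a 72-hour SERCA2 knockdown and a separate one-hour treatment with 20 μM BAPTA-AM for independent evidence. Confirm that expression falls and calcium is buffered.

Is this certain to settle the comparison? No. The subtractions distinguish a higher baseline from a lower peak, but drug-induced respiration could conceal a lost SERCA share, and another isoform could offset the knockdown. Judge SERCA unlikely to be a major contributor only in a culture whose response withstands both knockdown and chelation.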